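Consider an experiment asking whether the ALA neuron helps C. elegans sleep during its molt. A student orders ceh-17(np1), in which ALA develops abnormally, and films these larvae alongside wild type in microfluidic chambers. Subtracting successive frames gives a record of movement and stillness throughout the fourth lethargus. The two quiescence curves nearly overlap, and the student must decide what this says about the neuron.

The curves compare two whole genomes. The stock-center strain carries an additional, X-linked nonsense mutation, fln-2(ot611), and its background conceals the sleep deficit. Outcrossed ceh-17 animals are less quiescent, with shorter sleep bouts and longer motion bouts within a lethargus of normal length. No increase in sample size removes such masking.

Begin by typing fln-2, using sequencing or allele-specific PCR, in the mutant, the control and the males intended for crossing. Backcross to verified wild type, and confirm that np1 remains and ot611 is gone. Then film wild type, the stock and the outcrossed line under identical conditions.

Next, regress sleep bout duration on preceding motion duration, genotype and their interaction, allowing for repeated bouts within each worm. Normal animals follow prolonged movement with prolonged sleep. This compensation is impaired in both mutant backgrounds, even where totals look ordinary.

Because crossing removes many variants, fln-2 remains only a candidate suppressor until ot611 is reintroduced alone. Assigning the deficit to ALA also requires cell-specific manipulation, since SIA neurons express ceh-17 too.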